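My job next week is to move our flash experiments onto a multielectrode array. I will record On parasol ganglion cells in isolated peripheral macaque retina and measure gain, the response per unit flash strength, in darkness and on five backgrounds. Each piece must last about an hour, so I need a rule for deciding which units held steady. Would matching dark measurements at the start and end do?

Bracketing a run with darkness is customary, but it mixes drift with light history. In isolated peripheral macaque retina, On parasol gain is slightly below its peak in darkness, and background exposure shrinks that gap. I could reject healthy units.

Gain is reproducible near 0.05 photoisomerizations per rod per second, so I'll revisit that background, although it isn't proven to track drift better. Since I also want dark gain, I'll compare it before and after light. If it alone shifts, I'll first try collecting every dark response before any background.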